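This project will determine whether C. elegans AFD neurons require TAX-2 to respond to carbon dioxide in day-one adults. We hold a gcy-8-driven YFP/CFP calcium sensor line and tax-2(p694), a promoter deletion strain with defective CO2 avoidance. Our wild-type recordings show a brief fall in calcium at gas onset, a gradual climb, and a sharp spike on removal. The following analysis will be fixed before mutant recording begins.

**Primary comparison.** Requirement will be judged from the null tax-2(ot25), imaged alongside p694 with the same sensor. Defective avoidance does not establish complete loss of function in AFD. The late rise is enhanced in p694 but absent in ot25, so p694 alone would give the opposite conclusion. It remains useful as a comparison at normal brightness.

**Strains.** Because gcy-8 activity depends on tax-2, we expect faint null homozygotes. We will retain and genotype dim progeny and sequence both alleles.

**Acquisition.** We will measure baseline brightness in each strain, lengthen exposures for ot25, and pair each mutant with wild type at identical settings. We will aim for 15 animals per genotype over several days, using three-minute pulses of 3% CO2 in 21% O2 and mock switches.

**Outcomes.** Each animal will contribute three values of (Rf − R0)/R0, calculated from mean YFP/CFP in these windows, adjusted beforehand to our wild-type traces.

| Phase | R0 | Rf |
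|---|---|---|
| Dip | 30–10 s before onset | 10–30 s after onset |
| Late rise | Final 30 s before onset | Final 30 s of pulse |
| Spike | 16–8 s before removal | 8–16 s after removal |

Neither allele abolishes the entire response, so a single score would obscure the defect. A pulse average can cancel the dip against the rise, while the maximum reports the spike, normally three to four times the rise.

**Interpretation.** We will call a phase absent only if its wild-type amplitude would exceed that mutant's recording noise. Shared defects will carry the most weight, and activity persisting in ot25 will suggest another pathway. Why the alleles disagree is unresolved, with residual expression, other neurons, background and sensor level all possible. We will follow up with AFD-specific rescue after checking whether the construct's promoter depends on tax-2.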